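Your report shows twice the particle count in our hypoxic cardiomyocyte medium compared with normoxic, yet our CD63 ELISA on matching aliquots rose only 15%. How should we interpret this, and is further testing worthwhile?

The results are compatible. Particle counting includes vesicles, lipoproteins and protein aggregates, whereas the ELISA sees only material carrying CD63. Your 15% rise may be within assay variation, so for now I'd report more particles, without claiming doubled exosome release.

Further testing is worthwhile if your conclusion depends on vesicle release. I'd consider these explanations in order:

1. The extra particles may carry little CD63, as with many vesicles shed from the plasma membrane. Run equal volumes through size exclusion, then compare counts and CD9, CD81, CD63 and syntenin. Several markers rising would support increased release.
2. Hypoxic injury may be adding debris. Check LDH release and viable cell numbers, and look for calnexin in the particle fraction. If injury is evident, shorten the exposure.
3. The extra counts may be aggregates or medium components. Count cell-free medium incubated under both conditions, and treat samples with 0.1% Triton X-100 alongside a detergent blank. Most vesicles dissolve, while protein aggregates tend to persist.
4. The ELISA may be near saturation. Repeat it at two or three dilutions.

Start with LDH, medium blanks and ELISA dilutions, which are quick and cheap. Then confirm the effect in three independent cultures, normalised to viable cells. If it remains ambiguous, single-particle tetraspanin analysis is the most direct follow-up.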